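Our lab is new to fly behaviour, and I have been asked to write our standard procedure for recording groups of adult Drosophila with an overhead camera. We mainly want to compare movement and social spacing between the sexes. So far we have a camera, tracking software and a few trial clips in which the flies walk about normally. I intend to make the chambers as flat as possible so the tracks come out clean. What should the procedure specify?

Above all, specify a floor-to-lid gap of 3 mm for both sexes. Seeing flies walk does not show that they are unaffected. Dropping to 2 mm makes paths less straight and increases central movement, and female locomotion responds more strongly, probably because females are bigger. You could report a sex difference that your chamber produced. Intermediate gaps have not been shown to be safe.

Flatter chambers reduce identity swaps, but you can handle those in the analysis. Load one sex, genotype and treatment per chamber, and treat each video's average as a single observation. Compare a few averages before and after manual correction to check that they agree.

Require equal fly numbers and even visible light, since extra encounters increase turning and dim red light fragments walking. Require separate edge and centre results, divided where the occupancy peak by the wall ends, because pooled results can miss changes.

Nobody has established that 3 mm is ideal. To check your setup, record replicates of each sex at two heights, divide each metric's mean difference by the larger standard deviation, and compare these effects between sexes.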